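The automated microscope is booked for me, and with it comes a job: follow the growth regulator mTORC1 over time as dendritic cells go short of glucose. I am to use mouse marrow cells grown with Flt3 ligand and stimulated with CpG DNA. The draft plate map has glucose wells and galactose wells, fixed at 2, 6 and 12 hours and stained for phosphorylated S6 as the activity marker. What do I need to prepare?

I need sugar-free wells too. In mouse GM-CSF dendritic cells given lipopolysaccharide, glucose withdrawal rouses the energy sensor AMPK and stops mTORC1, while galactose substitution does neither. My cultures may or may not behave likewise, but if they do, bright galactose wells would falsely suggest indifference to shortage.

First I'll compare 10 mM glucose, 10 mM galactose and no sugar at each interval, blotting phosphorylated S6 kinase for mTORC1 and phosphorylated acetyl-CoA carboxylase for AMPK, with viability counts and 20 nM rapamycin as the inhibited control. If both treatments lower phosphorylated S6 kinase equally, galactose will serve. If neither does, I'll look for leftover glucose. If they disagree, I'll image a glucose titration.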